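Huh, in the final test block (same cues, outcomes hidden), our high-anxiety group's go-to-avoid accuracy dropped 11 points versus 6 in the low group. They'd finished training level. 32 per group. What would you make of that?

Not much yet, as a five-point gap with 32 per group could easily be noise. If individual drops have a standard deviation of 15 points, for example, the 95% interval on that gap runs from about minus 2.5 to plus 12.5. The standard deviation would need to be under about 10 for it to reach significance. I'd expect some decline in both groups, since hiding outcomes can itself reduce pressing mainly for loss cues. That raises measured Pavlovian bias, even when overall accuracy improves.

I'd first plot everyone's change, since two people falling from 90% to 10% would produce the whole difference. Then regress test accuracy on group and end-of-training accuracy, or use a trial-level logistic mixed model with a group by phase interaction and random phase slopes by participant. If you noticed this cue after looking at all four, treat the result as exploratory.

If it holds up, the other cues will tell you most. Fewer go responses everywhere, with nogo accuracy steady or improving, would suggest general caution under uncertainty. All four cues sliding towards chance would suggest forgetting or disengagement. A selective fall in go-to-avoid, with slower responses and preserved or better nogo-to-avoid, would fit stronger Pavlovian inhibition under threat, perhaps because people feel less control without feedback. That's the interesting reading, but tying it to anxiety needs a direct test that the group difference is larger for loss cues than for win cues. Caution can also mimic it if go-to-win stays near ceiling, so check it on the logistic scale and compare models in which go bias, Pavlovian weight or both change at test.

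Also split the block in half. An immediate drop points to a reaction to the new context or instructions, whereas a gradual one suggests the response needed feedback to sustain it. Check that the instructions said losses still counted, because anyone who thought otherwise had little reason to press.

For now, I'd report the difference with its interval, alongside the changes for all four cues. If the group difference is selective, preregister that one contrast and replicate with interleaved feedback and no-feedback blocks to separate it from fatigue, adding ratings of perceived control. A five-point effect with a standard deviation of 15 would need about 140 per group for 80% power.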